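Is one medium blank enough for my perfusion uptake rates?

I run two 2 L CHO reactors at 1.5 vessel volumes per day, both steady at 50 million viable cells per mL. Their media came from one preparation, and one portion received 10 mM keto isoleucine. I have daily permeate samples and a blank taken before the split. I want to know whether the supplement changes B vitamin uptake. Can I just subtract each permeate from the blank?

Best answer: You need an inlet measurement for each reactor, especially for riboflavin. That much keto isoleucine can leave less than half of it in freshly made medium, and your subtraction would credit the cells with the missing portion. Thiamine can form adducts at 37 °C but is not appreciably depleted.

Sample both feed lines over the life of the bags and quantify with labeled riboflavin as the internal standard. Then use q = D × (Cin − Cout)/Xv, where D is 1.5 per day, Xv is your viable cell density, and both concentrations belong to the same reactor. Incubate each medium without cells under reactor conditions so that you can deduct chemical loss in the vessel.

To see why this matters, suppose your blank were 2.0 µM, the real inlet 0.8 µM and the permeate 0.4 µM. You would overstate uptake fourfold.

Evidence for the extent of depletion is limited, so rely on your own assay. If the feeds differ, test a riboflavin-restored feed before attributing metabolic changes directly to the keto acid.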